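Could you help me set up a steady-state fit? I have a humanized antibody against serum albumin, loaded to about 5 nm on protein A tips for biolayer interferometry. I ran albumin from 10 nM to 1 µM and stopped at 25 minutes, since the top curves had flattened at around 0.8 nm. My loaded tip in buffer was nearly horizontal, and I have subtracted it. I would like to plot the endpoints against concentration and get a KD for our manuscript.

Each endpoint is the albumin gained minus whatever antibody left the tip. For some antibodies, engaging antigen hastens departure from protein A, which your buffer tip cannot register. Shedding just a tenth of your load would cost 0.5 nm, so your flat stretch could be the crest of a curve about to fall. Here is what I would do before fitting.

First, give three tips the same load and run them in 1 µM albumin, an irrelevant protein and buffer. Add a fourth carrying an irrelevant antibody in albumin. Let them go well past your 25 minutes, for as long as two hours.

Next, compare the raw slopes. If your antibody sinks faster than the reference only in albumin, it is being shed. It need not sink beneath the reference to count.

Finally, repeat the titration with the antibody covalently bound to amine-reactive tips. If you saw shedding, publish that KD. If you saw none, and both surfaces agree in shape and constants, your present subtraction is fine, provided each endpoint has reached equilibrium.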